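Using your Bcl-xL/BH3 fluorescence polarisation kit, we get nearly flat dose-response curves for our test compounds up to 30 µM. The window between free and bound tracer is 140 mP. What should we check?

Your 140 mP window is healthy, so first check whether the tracer can be displaced. Titrate unlabelled BH3 peptide or ABT-737 alongside your compounds.

1. If the control is flat or weak, suspect excess Bcl-xL. Retitrate and use enough for 50 to 80 percent tracer binding. If displacement still fails, try fresh protein and 0.01 percent Tween 20 to reduce nonspecific binding.
2. If the control works, your compounds are probably weak or insoluble. Check for precipitation, omit any BSA, and test to 100 µM where soluble, with matched DMSO.
3. If total intensity changes with dose, fluorescence or quenching may mask displacement. Read wells containing compound alone and compound plus tracer.

If these checks pass, report IC50 above your highest soluble dose, and test favourites by SPR.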